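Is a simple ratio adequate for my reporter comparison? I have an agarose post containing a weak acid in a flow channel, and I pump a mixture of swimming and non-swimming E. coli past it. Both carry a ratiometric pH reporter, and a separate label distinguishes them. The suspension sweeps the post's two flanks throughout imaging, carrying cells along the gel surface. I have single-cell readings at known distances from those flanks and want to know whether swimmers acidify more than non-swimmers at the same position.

Yes, you can compare them directly. Non-swimmers become a poor reference when suspension is added around a set gel and left still. They can then be missing from a band beside it, probably because they cross the undisplaced liquid so slowly. In your channel, flow carries cells along the very surfaces you measure, so both strains get there without swimming.

Subtract background from both reporter channels, calculate the ratio for each cell, and convert it to pH using a calibration for each strain. Group cells by distance from the gel boundary in bands of about 10 µm. Keep position along the flank matched too, since exposure changes downstream.

For each strain, calculate acidification as its mean upstream pH minus its mean pH in the band. Then subtract the non-swimmer value from the swimmer value. A positive difference means that swimmers acidify more at that position.

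Show cell counts alongside the curves, omit any poorly sampled bands as you normally would, and calculate uncertainty across independent runs.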